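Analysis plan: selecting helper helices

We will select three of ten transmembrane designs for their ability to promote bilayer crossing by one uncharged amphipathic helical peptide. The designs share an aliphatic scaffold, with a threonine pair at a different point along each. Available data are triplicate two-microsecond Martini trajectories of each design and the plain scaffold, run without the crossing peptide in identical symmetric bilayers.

Sorting by hydration or thinning is the natural first choice, but it undervalues midplane residues, which aid crossing by depleting tails without admitting water. Our primary measure for stably spanning designs will therefore be the scaffold's mean tail bead count minus the design's, within 2.0 nm of the helix laterally and 0.5 nm of the bilayer center vertically. Larger losses rank higher. Water counts will break near ties, and unresolved cases will go to the deeper pair. Because evidence across laboratories is mixed, we will compute barriers for the selection and the wettest design.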